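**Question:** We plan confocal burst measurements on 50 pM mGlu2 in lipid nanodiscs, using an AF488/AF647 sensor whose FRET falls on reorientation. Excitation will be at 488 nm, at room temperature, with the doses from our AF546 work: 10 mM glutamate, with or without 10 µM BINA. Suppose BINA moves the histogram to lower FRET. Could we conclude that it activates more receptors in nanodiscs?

**Best answer:** Your treatment also adds 200,000 small molecules per receptor to the illuminated solution, under a bluer laser than before. Whenever something else contributes at the detection wavelength, its signal gets read as the target's behavior. Chemists meet this when following S-nitrosoglutathione breakdown by ultraviolet absorbance. With selenite and a thiol, later products absorb at the same wavelength, so a finished reaction can look stalled.

Your second contributor is BINA, which raises background at 488 nm, probably by its own fluorescence. Whatever reaches the donor channel lowers apparent FRET, just as activation would. The evidence comes from one setup, so the size in yours is unknown, but the shift alone wouldn't establish your conclusion.

Start at 1 µM BINA, leaving 10 µM for green-excited donors. In detergent with saturating glutamate, the lower dose leaves bursts recognizable and reorients mGlu2 fully. Nanodiscs might change the dose needed, so compare active fractions at both concentrations using your AF546 reorientation sensor in the same discs. Measure protein-free blanks with and without BINA, and subtract background rate times burst duration for each channel and condition. Interpret the shift only if it survives that correction at 1 µM.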